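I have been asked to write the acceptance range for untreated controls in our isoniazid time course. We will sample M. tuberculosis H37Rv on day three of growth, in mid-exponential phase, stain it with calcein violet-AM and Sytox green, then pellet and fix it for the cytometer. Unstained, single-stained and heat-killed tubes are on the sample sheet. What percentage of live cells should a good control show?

My first thought is to allow for a waxy envelope and dye lost in formaldehyde, and settle for 60–70%. That would be about 25–30 points too low and would pass poor controls. Calcein loads well and both stains survive fixation, so I will write down 90–95% calcein-only and 0–5% Sytox-only.

That range depends on the gates. Live cells carry some Sytox background, which quadrants from unstained cells can count as damage. I will take the calcein threshold from the unstained tube, but draw the Sytox edge around the entire live cluster in the untreated, dual-stained tube. Heat-killed cells will locate the dead gate, and single stains will reveal spillover.

If a control reads 65%, I will inspect that edge and then the inoculation date. Cultures drift to that level after a week or more, mainly by becoming double-positive, so every later time point needs an untreated control of matching age.

The range rests on one laboratory's cultures, so I will confirm it in our medium before we add any drug.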